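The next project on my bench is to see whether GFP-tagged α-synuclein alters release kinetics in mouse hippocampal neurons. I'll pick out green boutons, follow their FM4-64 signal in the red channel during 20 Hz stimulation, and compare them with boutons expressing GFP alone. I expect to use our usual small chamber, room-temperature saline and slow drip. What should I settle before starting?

My drip might clear dye too slowly to reveal release kinetics. The scavenger Captisol hastens FM4-64 loss in these conditions, up to the rate of quick-washing FM2-10. That hasn't been put in numbers, and outcomes depend on the lab, so I'll test ours. FM2-10 overlaps GFP, so I'll use untransfected sister coverslips, alternating both dyes with and without 1 mM Captisol from wash through train. If all the fractional rates match, I'll skip it. If FM4-64 alone accelerates and reaches FM2-10, Captisol goes into every destaining run.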